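It is easy to conclude that a protein tail missing its last residue cannot bind its partner, 14-3-3, because binding seems to vanish in cells. Yet a synthetic, phosphorylated version usually still binds. The deletion also reduces the phosphorylation that binding requires.

Likewise, mutating a catalytic aspartate in the yeast lipid pump Drs2p should give an inactive but otherwise matched control. It also makes both subunits scarce, possibly by weakening their association. Both edits cost more than was intended.

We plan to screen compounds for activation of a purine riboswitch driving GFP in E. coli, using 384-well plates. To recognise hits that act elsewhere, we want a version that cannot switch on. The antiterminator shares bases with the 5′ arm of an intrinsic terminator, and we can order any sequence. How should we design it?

Editing those shared bases also puts a second function at risk.

| Case | Meant to remove | Also at risk |
|---|---|---|
| Tail | Binding | Phosphorylation |
| Pump | Catalysis | Expression |
| Switch | Antitermination | Termination |

The cases share a pattern, with no known common mechanism. Here the side effect raises the signal, so an intended dark control could be stuck on.

**What to know:** Swapping bases across the stem preserves pairing, GC content and the U-tract, yet four such flips at the loop end can impair termination. The cause is unknown, and the number comes from a single terminator.

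**What to do:** Extend the flips pair by pair from each end of the shared segment. Test every terminator with the aptamer and upstream antiterminator strand deleted. Choose the least altered mutant that has wild-type readthrough in that test and, as a full switch, stays off with and without ligand.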